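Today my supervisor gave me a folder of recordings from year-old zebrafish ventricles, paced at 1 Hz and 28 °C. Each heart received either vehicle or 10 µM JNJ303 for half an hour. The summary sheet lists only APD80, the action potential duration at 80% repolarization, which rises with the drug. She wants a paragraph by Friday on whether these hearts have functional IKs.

From that sheet, all I can write is that JNJ303 prolonged APD80 and that the effect cannot be assigned to IKs. Even "consistent with IKs" would mislead. The drug is over a thousand times weaker on zebrafish Kv7.1/KCNE1 than on the human channel, which makes another target the likelier explanation.

Before Friday I can reopen the traces at 0, 10, 20 and 30 minutes and extract APD25 from ten-beat averages. If IKs was blocked, APD80 − APD25 should rise relative to vehicle, and APD25/APD80 should drop. If both durations simply shift by the same number of milliseconds, the delay arose early, as is usual with this compound. I could not name its target, and our small groups might hide a slight phase 3 change.

Answering her actual question takes new hearts. I will stabilize them in 10 µM E4031 for 30 minutes, maintain that IKr block, and add JNJ303 or 100 µM chromanol 293B. Chromanol's effect should roughly double, while JNJ303's should not grow. I will claim IKs only where this test, the waveform and potency on the fish channel all agree.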